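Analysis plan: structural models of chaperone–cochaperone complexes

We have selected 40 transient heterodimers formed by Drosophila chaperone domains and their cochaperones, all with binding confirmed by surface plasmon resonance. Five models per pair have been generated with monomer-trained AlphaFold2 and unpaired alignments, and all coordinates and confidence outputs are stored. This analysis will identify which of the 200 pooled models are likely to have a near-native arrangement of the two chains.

Models will be classified primarily by interface energy, because AlphaFold's confidence measures, including interface pLDDT, distinguish moderately accurate poses from incorrect ones less well. Each will undergo Rosetta FastRelax with backbone and side-chain coordinate constraints, without ramping, to keep clashes from dominating. InterfaceAnalyzer will then supply REF15 cross-interface energy, with approximately −16 Rosetta units or below counted as probably correct. Confidence will serve only as corroboration. Since findings differ among laboratories, we will first verify energy's advantage and the threshold on comparable complexes with experimental structures.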